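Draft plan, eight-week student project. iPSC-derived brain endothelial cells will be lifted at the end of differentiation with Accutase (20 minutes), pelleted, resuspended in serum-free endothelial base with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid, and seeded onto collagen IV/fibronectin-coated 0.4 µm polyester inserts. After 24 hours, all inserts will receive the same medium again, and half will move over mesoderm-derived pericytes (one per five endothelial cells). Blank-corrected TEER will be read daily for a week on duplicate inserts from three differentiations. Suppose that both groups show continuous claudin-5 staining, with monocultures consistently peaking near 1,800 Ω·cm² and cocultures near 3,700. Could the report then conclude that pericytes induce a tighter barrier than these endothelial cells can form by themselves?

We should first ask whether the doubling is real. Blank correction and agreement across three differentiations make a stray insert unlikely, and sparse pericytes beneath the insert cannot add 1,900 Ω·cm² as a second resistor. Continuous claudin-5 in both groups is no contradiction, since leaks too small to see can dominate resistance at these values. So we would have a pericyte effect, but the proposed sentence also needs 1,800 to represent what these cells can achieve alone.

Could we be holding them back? A resistance of 1,800 with continuous junctions shows that the cells form a good barrier, but passing a minimum standard says nothing about their maximum. To claim that they cannot reach 3,700 alone, we need a monoculture given its best start, and our plan tries only one way of preparing it.

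The recipe looks ordinary, and reading it more closely would give no warning. It took an experiment to find that the absence of ROCK inhibitor at seeding matters, even for cells that were never frozen. Without it they can look healthy yet reach only about half the resistance they otherwise would, and soluble factors from pericytes can bring them back up. How widely this holds across lines is uncertain, but it could account for our entire difference.

We should not draw the proposed conclusion from this design. While it is still a draft, we should seed each cell pool both with and without 10 µM Y-27632, withdraw the drug after 24 hours, and only then move half of each set over pericytes. We can follow all four groups for the planned week. A benefit confined to the untreated cells would mean rescue of plating stress, whereas a benefit over a high, stable treated control would support the stronger claim.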